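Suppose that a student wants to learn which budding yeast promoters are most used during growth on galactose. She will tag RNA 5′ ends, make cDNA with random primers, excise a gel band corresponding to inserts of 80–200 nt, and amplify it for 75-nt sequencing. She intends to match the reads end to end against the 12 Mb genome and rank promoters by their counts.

**1. What should she look at before ranking anything, and why?**

She should search some raw reads for her 3′ adapter and plot its starting position. A gel band does not guarantee a minimum insert length, and in random-primed bacterial libraries, adapter can appear in many reads that should have none. That has not been established for yeast, hence the search. Such reads fail end-to-end matching, so promoters yielding mainly short inserts would rank too low.

With little adapter and nearly complete alignment, her plan stands. With abundant adapter, she should recover the lost reads. If checking is impossible, she should recover unaligned reads by default and tally them apart.

**2. How does she recover them without counting accidental matches?**

She can trim adapter or match shrinking prefixes. For the latter, she saves exact whole-read matches, clips one 3′ base from the remainder, and repeats. Each 5′ position is tallied by strand and matched length, once using only unique matches and once giving 1/n to each of a read's n locations.

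Chance matches number about 2G/4^k for k bases and genome size G, or roughly 0.09 at 14 nt and 0.006 at 16 nt here. She can try stopping at 16 nt, retaining lengths where real reads clearly outmap shuffled ones.

A miscalled base can also end a match, so only a match followed by adapter marks a short insert. When the remainder is too brief to recognize, she records the position and leaves insert length blank.

**3. How should she compare groups of promoters?**

She should work length by length, because totals can conceal differences between loci. For each group and for non-promoter controls, she divides its share of mapped reads of that length by its share of the genome. Even coverage gives 1. She should describe lengths as those of inserts rather than RNAs, and report the differences that survive in unique matches at the retained lengths.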